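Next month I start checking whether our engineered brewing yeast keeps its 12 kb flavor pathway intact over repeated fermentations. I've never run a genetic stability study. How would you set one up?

I'd run a serial repitching study in small fermenters, tracking pathway retention and flavor output for about 1.5 times the generations you expect in production. I'm assuming the pathway is integrated. If it's on a plasmid, also compare selective and nonselective plate counts at every transfer.

1. Establish the baseline. Freeze the starting bank in 15 to 20% glycerol at -80°C, and sequence it with long reads to confirm structure and copy number. Note repeated promoters or terminators, since recombination between them is a likely route to loss.
2. Run at least three independent lines plus the unmodified parent in 0.5 to 1 L of production wort, without selection. Match your usual temperature, cropping and storage, pitching about 0.75 million viable cells per mL per degree Plato for ale, or 1.5 million for lager.
3. Plan on 10 to 15 repitches. Each gives only two or three doublings, so calculate generations from cell counts and include propagation. Freeze a sample every time.
4. At the start and every third pitch, measure copy number at the beginning, middle and end of the pathway by digital PCR or qPCR against a stable reference locus. Brewing strains are often polyploid, so they can lose copies and remain PCR positive. Short amplicons miss deletions or breaks between them, so consider tiling all 12 kb with overlapping 1 to 2 kb qPCR amplicons and a reference of similar length. Judge by the lowest ratio, since averaging dilutes a local loss. Such long products may not quantify reliably, so lengthen extension and first check efficiency and repeatability on intact DNA from the starting bank.
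5. At the start, midpoint and end, screen about 60 colonies per line for both junctions and each gene, using overlapping PCRs that leave no gaps. Finding no losses puts their frequency below about 5% with 95% confidence, while 300 colonies gets you to 1%.
6. Track attenuation and the flavor compound, usually by GC-MS. Finally, sequence the endpoint populations and ferment them beside the revived starting stock in the same wort, which separates inherited change from batch variation.

Set pass criteria beforehand, for example 95% retention and flavor output within 20% of baseline. For an early warning, run daily 1:1,000 transfers alongside. They give about 100 generations in ten days, though without the stresses of real fermentation.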